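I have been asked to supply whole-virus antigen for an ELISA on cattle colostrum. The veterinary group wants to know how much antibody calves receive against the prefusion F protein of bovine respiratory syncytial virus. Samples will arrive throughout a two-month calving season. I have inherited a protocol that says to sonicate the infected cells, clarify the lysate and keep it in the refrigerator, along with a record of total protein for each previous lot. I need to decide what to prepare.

My first thought was that untreated virus would be the most natural antigen. But F refolds on its own and never goes back. With human strain A2, sonicated stocks can start with little prefusion F, and three days at 4 °C removes nearly all of it. Total protein would tell me nothing about that. The evidence is limited to one strain and cell line in one laboratory, so I must check the bovine virus myself.

I need a readout first. I will confirm that prefusion-specific AM22 and motavizumab, which binds both forms, recognize my bovine F, and substitute equivalents if necessary. The capture antibody must block neither. I will titrate samples beside stabilized prefusion protein and choose a linear-range absorbance for each detector. The standard concentration at that absorbance, times my sample's dilution factor there, gives a concentration. The AM22 value divided by the motavizumab value is my prefusion ratio.

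The harvest matters most, because nothing later can repair it. I will start sampling around 60 hours after infection and let the ratio set the time. I will scrape and clarify cold, omit sonication and measure at once. Anything unfixed gets used that day.

To last the season, the rest needs fixing while fresh. I will try a formaldehyde series for 12–24 hours at room temperature, with an untreated control. The A2 window is roughly 0.016–0.18%, with 0.05% a sensible first guess. Too little allows decay, and too much destroys binding by both detectors. I will take the middle of my own range with a high ratio and retained total F, noting that my percentages mean formaldehyde rather than formalin.

Then I will dialyze into 550 mM sodium chloride, since low salt may trigger refolding, freeze at −80 °C and verify inactivation separately. I will compare fresh, aged and fixed aliquots across the two months. Losing only AM22 binding, while the standard still works, means refolding. Losing both points to overfixation, lost antigen or failed capture.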